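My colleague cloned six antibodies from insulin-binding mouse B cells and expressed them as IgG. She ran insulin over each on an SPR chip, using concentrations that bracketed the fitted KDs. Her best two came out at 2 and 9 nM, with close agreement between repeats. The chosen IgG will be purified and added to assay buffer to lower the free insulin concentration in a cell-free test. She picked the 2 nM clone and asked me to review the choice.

SPR data arise as insulin binds to and leaves antibody held on a chip, changing the refractive index near its surface. Fitting the rise and fall gives kon and koff, and koff/kon gives the KD of the purified protein.

That number can mislead when it is used to choose a B cell receptor, because similar clones may rank differently as membrane immunoglobulin. Such a project needs titration and dissociation measured on cells. Her antibody, however, will work as purified IgG in buffer. She measured the form she will use, so the SPR ranking is the appropriate basis for her choice.

I would finish the job in the ordinary way.

1. Confirm that reference-channel and buffer-blank signals were subtracted, and that a one-to-one model fits without systematic residuals.
2. Check that the running buffer and temperature resemble those of the final test. Her concentration range and repeat agreement are already satisfactory.
3. Confirm that the test uses insulin from the same species as the SPR run.
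4. Keep the 2 nM clone, since it will leave less insulin free at a given antibody concentration.
5. Calculate the dose. With binding sites in large excess over insulin, the free fraction is approximately KD/(KD + S), where S is the concentration of sites. Leaving about 1% free requires roughly 200 nM sites, or 100 nM IgG, which is about 15 µg/mL. If insulin will occupy an appreciable share of those sites, add enough extra sites to cover the amount bound.
6. Let the mixture equilibrate, then run the test beside a control containing the same amount of irrelevant IgG.

Her selection is sound. Expressing these clones on B cells would add nothing to this decision, and she can go ahead with purification.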